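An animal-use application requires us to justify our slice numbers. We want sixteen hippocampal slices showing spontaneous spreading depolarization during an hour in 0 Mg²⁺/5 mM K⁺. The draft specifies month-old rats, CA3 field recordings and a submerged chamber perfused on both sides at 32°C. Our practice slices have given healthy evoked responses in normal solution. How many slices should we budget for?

Each slice produces the event with some probability p, so N slices yield Np on average, and sixteen successes require about N = 16/p. Excitability alone does not set p, which depends largely on species and chamber. For submerged rat slices, even young ones, p is near zero and seizure-like events predominate, so no practical N is dependable. For mice, p is roughly 0.2 with top-only flow and 0.8 with two-sided flow, giving 80 and 20 slices respectively. Therefore, specify mice and keep your chamber. Confirm p in a pilot, since these estimates have little independent support.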